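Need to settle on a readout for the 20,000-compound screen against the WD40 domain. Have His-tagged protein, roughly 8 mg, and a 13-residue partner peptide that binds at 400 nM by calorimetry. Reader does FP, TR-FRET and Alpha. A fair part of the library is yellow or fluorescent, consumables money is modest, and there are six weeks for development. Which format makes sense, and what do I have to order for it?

I'd use TR-FRET, with a terbium anti-His donor and a far-red acceptor on the peptide. The delayed read rejects most compound fluorescence, and the ratio partly corrects for colour, although yellow compounds can still absorb the excitation light.

Order the peptide labelled with Alexa Fluor 647 or sulfo-Cy5 through a short spacer, one version at each terminus, 1 to 2 mg each at 95% purity. A dye can weaken binding at either end, so screen with a version whose Kd is within a few-fold of your 400 nM. Add 5 mg of unlabelled peptide, donor for about 30,000 wells, and around 90 white low-volume 384-well plates. Get a His-tagged peptide carrying the same dye for the interference counterscreen. Order now, since synthesis may take three of your six weeks.

Start with 10 to 20 µL wells containing 0.5 to 2 nM donor, and cross-titrate 5 to 50 nM protein against 25 to 800 nM peptide in buffer with 0.01% Tween and 0.05% BSA. Choose a peptide concentration at or below Kd, and include protein-free wells because free acceptor raises the background. Confirm displacement by unlabelled peptide, tolerance of 1% DMSO and Z′ above 0.5. Screen at 10 to 20 µM, flagging wells with abnormal donor signal.

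If the donor quote is too high, far-red FP uses the same peptides, but needs roughly 5 mg of a 40 kDa protein even at 10 µL. Alpha is worth its bead cost only if neither gives a window.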